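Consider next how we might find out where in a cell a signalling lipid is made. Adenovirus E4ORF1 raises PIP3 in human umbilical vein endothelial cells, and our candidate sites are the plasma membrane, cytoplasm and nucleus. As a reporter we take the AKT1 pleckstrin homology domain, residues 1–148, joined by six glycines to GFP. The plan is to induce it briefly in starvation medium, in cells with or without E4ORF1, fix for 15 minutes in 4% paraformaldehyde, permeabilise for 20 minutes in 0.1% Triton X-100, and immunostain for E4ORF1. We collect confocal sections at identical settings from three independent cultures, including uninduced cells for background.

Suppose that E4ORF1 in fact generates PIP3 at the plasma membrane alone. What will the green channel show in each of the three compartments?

The green channel records where the reporter is, whether or not it is bound to lipid. The fusion is made in the cytoplasm and binds PIP3 reversibly, so a substantial free pool is expected even after brief induction. At roughly 45 kDa, it is also small enough to pass through nuclear pores during the time needed for expression and GFP maturation. Uninduced cells lack this pool, so subtracting their signal removes autofluorescence and any leaky expression but leaves the free reporter.

Cells induced without E4ORF1 are a better comparison, but their free pool need not cancel either. E4ORF1 activates PI3K, AKT and mTOR, and can sustain protein synthesis during starvation. Those cells may therefore make more reporter, brightening both cytoplasm and nucleus at identical settings. Membrane recruitment pulls in the opposite direction. The net change is uncertain, and even a modest expression difference could be mistaken for internal PIP3.

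Triton could extract lipid and some reporter, weakening the membrane signal. However, 15 minutes in 4% paraformaldehyde normally retains much of a GFP fusion, both soluble and membrane-associated. Permeabilisation is thus unlikely either to erase the rim or to clear the interior.

All three compartments will be green. With E4ORF1, the plasma membrane should show an enriched rim or ruffles, over diffuse cytoplasmic fluorescence and a clear nuclear signal that may equal or exceed the cytoplasmic one. Without E4ORF1, the cytoplasm and nucleus will still be green, with little rim. Only the membrane enrichment reports the new PIP3, and internal fluorescence would not show that it is made there. The useful measurement is the membrane-to-cytoplasm ratio in cells of similar expression, compared with a non-binding R25C reporter or after PI3K inhibition, which should remove the rim while leaving the interior green.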